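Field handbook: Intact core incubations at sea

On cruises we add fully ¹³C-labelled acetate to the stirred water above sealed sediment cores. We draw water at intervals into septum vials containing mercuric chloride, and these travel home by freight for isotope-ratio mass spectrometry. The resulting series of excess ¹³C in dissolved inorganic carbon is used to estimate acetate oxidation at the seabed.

1. Immediately freeze an unpoisoned portion of every draw, including the first, at −20 °C or colder. Mercury alone is no guarantee, since surviving cells can oxidise leftover acetate in transit.
2. Measure labelled acetate in those portions to establish how much had disappeared at sampling.
3. Check that excess inorganic ¹³C ≤ 2 × (starting − remaining labelled acetate), because acetate carries two carbons.
4. Omit and report vials above this ceiling by more than combined measurement error, as they distort the rate. Uptake into the core makes shortfalls normal, so passing cannot exclude smaller failures.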